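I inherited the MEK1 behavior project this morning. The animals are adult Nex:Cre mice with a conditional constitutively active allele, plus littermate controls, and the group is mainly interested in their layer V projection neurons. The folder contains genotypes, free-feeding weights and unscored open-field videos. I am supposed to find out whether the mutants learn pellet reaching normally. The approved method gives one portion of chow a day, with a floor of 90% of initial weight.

Activated MEK1 together with food restriction makes me look at the driver. With Rbp4:Cre, recombination extends to the liver, the organ enlarges, and routine dieting can prove fatal. In that cross I would limit myself to 2-4 hours without chow before 5 minutes of reaching, and I would consider a bodily cause for low activity.

These cage cards say Nex:Cre, though. It targets excitatory neurons, chiefly in cortex and hippocampus, and does not activate the allele in liver. The reason for that special schedule is missing, so I will use the approved method.

I will refresh the baseline weights, introduce the pellets, and start daily portions with the normal weight and health checks. After habituation and shaping, both genotypes get identical sessions. I will score retrievals per attempt blind, keeping track of participation and whether controls improve.

The videos can be analyzed as usual, too. Any difference can reasonably be treated as neural in origin, although I cannot assign it specifically to layer V, because this driver covers other layers as well.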